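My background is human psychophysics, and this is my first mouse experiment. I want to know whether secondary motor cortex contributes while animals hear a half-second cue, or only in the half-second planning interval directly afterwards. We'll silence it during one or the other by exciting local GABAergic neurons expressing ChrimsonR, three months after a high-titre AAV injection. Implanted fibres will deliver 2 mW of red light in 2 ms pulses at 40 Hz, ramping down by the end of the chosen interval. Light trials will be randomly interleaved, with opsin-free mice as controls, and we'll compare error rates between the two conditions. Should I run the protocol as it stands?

Let me start with where the light goes. Some red light can reach the retina through the brain, and mice can see it despite their poor red sensitivity, but your opsin-free animals should reveal any distraction. They also cover heating, which should be small with 2 mW at an 8% duty cycle. Red light may recruit interneurons beyond your target, though that limits the anatomical claim more than the timing comparison.

Next, the light opens ChrimsonR, which normally closes within tens of milliseconds. That sounds comfortably short against half a second, and your ramp should soften rebound firing. But the ramp only controls the light. After three months of high-titre expression, cells may carry so much opsin that even a small, slowly closing fraction keeps them depolarised. The GABA they release can also reach slow GABA-B receptors, whose effects last hundreds of milliseconds, and the cortex then has to rebuild its activity.

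Where would that leftover suppression land? After cue illumination, it falls directly in the planning interval. After planning illumination, it falls in the response period. So errors on cue trials could suggest a role in listening even if this area only matters for planning. Opsin-free mice cannot expose this because they have no suppression to recover from, and interleaving cannot remove something that happens within a trial.

I can't tell whether your recovery will be slow, but I think the risk is substantial, and your question depends on that boundary. I would hold off on the behavioural comparison and first record cortical spiking in a few awake mice at the same titre, expression time and light settings. If firing returns to its no-light level within a few tens of milliseconds, proceed. If it lags, reduce the power or end the cue illumination earlier until recordings show recovery before planning begins.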